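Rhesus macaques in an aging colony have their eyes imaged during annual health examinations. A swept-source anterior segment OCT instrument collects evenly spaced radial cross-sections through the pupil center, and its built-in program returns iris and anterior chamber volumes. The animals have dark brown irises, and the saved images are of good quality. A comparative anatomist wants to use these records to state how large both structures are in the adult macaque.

OCT light weakens as it crosses pigment, so the iris root and back surface appear faint even in good images. The pupil margin also blends into the lens. Automatic boundaries consequently tend to enclose too little iris.

To find the cost, note that N full-width sections divide the eye into 2N wedges of angle π/N. An outline of area A, with its centroid at radius r, sweeps out (π/N) × A × r. Summing over all wedges gives V ≈ (π/N) Σ(A × r).

An omitted patch of area a at radius s therefore removes (π/N) × a × s. If it recurs all the way around, the loss is 2π × a × s. A patch at 5 mm costs three times as much as an equal one at about 1.7 mm, which makes the root the priority.

Accordingly, redraw every section out to the ciliary body junction, then fix the pupil margin, posterior surface, angle apex and lens surface. Obtain a second reader's check and sum again. Human irises typically gain about 7-10% of their corrected volume, while chambers lose only about 1%. Those sizes may not carry over to macaques, so derive any offset from paired automatic and redrawn volumes in these animals.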